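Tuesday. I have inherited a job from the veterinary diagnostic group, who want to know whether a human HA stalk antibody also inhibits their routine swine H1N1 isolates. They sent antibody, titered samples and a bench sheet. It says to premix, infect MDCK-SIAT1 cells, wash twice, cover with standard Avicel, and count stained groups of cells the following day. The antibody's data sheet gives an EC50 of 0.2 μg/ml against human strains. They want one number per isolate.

Where is the antibody while those groups of cells are forming? According to this sheet, it is in the waste flask. That bothers me, because a countable focus takes both entry and spread. A stalk antibody may do much of its work after entry, possibly by binding new HA on infected cells. Washing it off could cost something like a factor of ten in apparent potency, and I would wrongly conclude that pig viruses are less susceptible.

Above all, then, I need antibody in the overlay at the full final concentration, allowing for dilution by the Avicel.

I'll use eight threefold steps from 10 to about 0.005 μg/ml. Virus goes onto confluent cells in 24-well plates for an hour at 37°C, at a dose giving 30 to 60 foci per untreated well. I'll swap the inoculum for 0.5% Avicel carrying the appropriate dilution, wait 16 to 20 hours, and stain for nucleoprotein. I am fixing the cutoff now at five infected cells, since scoring isolated cells would conceal any block on spread. Inhibition is 100 × (1 − treated foci / untreated foci), and fitting that against log concentration gives my EC50.

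Can I lose the premix? Perhaps, but support for that is slim, and I can't assume it extends to swine isolates. My first run will have three arms in triplicate: antibody at every stage, antibody in the overlay alone, and antibody washed away after adsorption. The washed arm needs to reach 20 μg/ml, or 100 times the expected EC50.

I'll divide each arm's EC50 by that of the first. If overlay alone comes out at one within replicate scatter, the premix goes. A high ratio for the washed arm would tell me that potency depends on antibody being there during replication. My report will state the timing and cell cutoff, and I'll ask how the data sheet value was obtained before comparing numbers.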